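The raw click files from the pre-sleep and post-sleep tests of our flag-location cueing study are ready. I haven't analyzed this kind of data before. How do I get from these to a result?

The result you want is whether memory held up better across sleep for cued flags than for uncued ones, compared within each person. If there is a preregistration, follow it. Otherwise, fix your exclusions and main measure before looking at that comparison.

Start by building one table with a row per participant and flag, holding the target position, both clicks and cue status. Compute error at each test as sqrt((click_x - target_x)^2 + (click_y - target_y)^2). Plot clicks against targets for a few people first, because mismatched origins, units or a flipped y-axis can produce believable nonsense. Make sure the pre-sleep values come from the test rather than the last training round.

Remove timeouts and obvious accidental clicks, such as those under about 300 ms, dropping that flag from both tests. Keep large post-sleep errors, since they may be real forgetting. Check the sleep logs to confirm that cues played in the intended stage. A common inclusion rule is at least one full round of cues.

If correct locations weren't shown again after training, also compute drift, the distance between each flag's two clicks. Lenient training leaves people remembering slightly wrong locations, and error can understate how well cues preserve those. For drift, exclude likely guesses, such as pre-sleep errors over two standard deviations above that person's mean. It may be the better main measure if training was lenient, your question is stabilization and, with conditions pooled, it is smaller than post-sleep error for most people. Otherwise keep error primary.

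Next, subtract pre-sleep from post-sleep error, so positive values mean forgetting, and average separately for each person's cued and uncued flags. With one row per person, run t.test(d$uncued, d$cued, paired = TRUE) in R. A positive difference is a cueing benefit. Don't treat individual flags as independent observations. Report the four pre-sleep and post-sleep means, the benefit with its 95% confidence interval, and the effect size (mean benefit divided by its standard deviation), and plot everyone's benefit. Run the same test on mean drift and report both, since a stable memory can still be wrong.

Check that the two sets had similar pre-sleep error, because unusually good placements tend to worsen and bad ones improve by chance alone. If they differ, or item counts are uneven, use lmerTest on the flag-level table: lmer(post ~ pre + cued + (1 + cued | participant) + (1 | flag), data = items). If a few huge misses dominate, repeat the analysis with log errors and report both. Those misses often land on another flag's location, so count such swaps separately to distinguish mix-ups from lost precision.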